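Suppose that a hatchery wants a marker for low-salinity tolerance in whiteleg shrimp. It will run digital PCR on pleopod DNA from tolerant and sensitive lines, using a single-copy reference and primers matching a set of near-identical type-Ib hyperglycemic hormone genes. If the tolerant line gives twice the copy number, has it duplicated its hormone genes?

A short amplicon reveals how often a sequence occurs, but nothing about the size of the piece that was multiplied. If the target travels within something larger, the assay counts that larger thing.

Here the primers may be counting an integrated nimavirus, which carries a host-like type-Ib gene. A difference in viral insertions would then be mistaken for duplication of the shrimp's endocrine genes.

The result alone cannot show host duplication, because one gene in a multicopy virus gives the same signal, even with introns and an intact reading frame. Locate every primer match in an assembly, align the flanks, and compare any shared unit with the nimavirus. If the targets lie within it, assay two or three other parts of the element, including its polymerase gene, in both lines. These should rise in step with the hormone target if the virus is responsible. In that case, report the marker as endogenous virus copy number.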